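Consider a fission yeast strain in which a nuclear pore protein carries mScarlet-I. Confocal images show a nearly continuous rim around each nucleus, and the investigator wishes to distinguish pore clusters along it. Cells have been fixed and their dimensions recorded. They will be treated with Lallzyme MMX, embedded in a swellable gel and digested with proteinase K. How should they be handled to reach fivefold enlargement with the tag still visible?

An embedded cell expands evenly only if enough of its protein has been cut, and cuts made at any stage count toward that total. Lallzyme, although added to remove the wall, contains a weak protease. When proteinase K is reduced to spare a fluorescent tag, this contribution appears to become necessary. Adding PMSF during wall removal, an apparently sensible precaution, can consequently leave cells distorted or far short of full size.

Remove the wall without inhibitors, and later digest the gel for 30 minutes at 37°C with 3 U/ml proteinase K. Base that dose on tyrosine release from casein, because even new stock may be weaker than labelled.

Two other measures protect the tag. First, avoid permeabilizing before wall removal, as Lallzyme costs little fluorescence in cells untouched by detergent. Second, include 0.05% fresh glutathione during polymerization to limit radical damage. Roughly half the original signal should remain.

The protease's role is inferred and may not matter under harsher homogenization. Accept a preparation only when cell width and nuclear diameter have each increased about fivefold.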